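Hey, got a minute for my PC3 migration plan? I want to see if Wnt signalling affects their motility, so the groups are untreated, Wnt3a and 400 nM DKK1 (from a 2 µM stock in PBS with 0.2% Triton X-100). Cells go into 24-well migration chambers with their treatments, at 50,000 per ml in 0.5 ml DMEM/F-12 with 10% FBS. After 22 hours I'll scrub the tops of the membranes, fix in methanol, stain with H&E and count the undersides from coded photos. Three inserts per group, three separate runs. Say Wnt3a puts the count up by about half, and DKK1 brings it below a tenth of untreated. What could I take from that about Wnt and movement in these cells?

Let's work out what goes in with the DKK1. Getting 400 nM from a 2 µM stock is only a fivefold dilution, so each 0.5 ml contains 100 µl of stock and ends up at 0.04% Triton X-100. That's roughly 0.6 mM, two to three times its critical micelle concentration and in the range used to permeabilise cells. Serum will bind some, and some will diffuse into the lower well if that is detergent-free, but membrane damage takes only minutes, so neither is likely to rescue them. Dead cells don't cross the membrane, and scrubbing the top removes the evidence. That could easily account for a count below a tenth of untreated. The 20% dilution of the medium is minor by comparison.

For Wnt3a, the question is whether extra division could pass for extra movement. PC3 cells double in roughly a day to a day and a half, so a 50% excess in 22 hours would need their growth rate to rise by something like 60–100%. That's unlikely in cells already in 10% serum, although growth could contribute a little. A parallel cell count would size it.

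So the DKK1 result would most likely be detergent killing, and it would tell you nothing about whether these cells need endogenous Wnt to move. The Wnt3a result would reasonably suggest that added Wnt3a promotes migration, provided its own carrier has no effect. Before running this, get detergent-free DKK1, for example in PBS with BSA, match the carriers across groups, and check viability at 22 hours. A quick well with 0.04% Triton alone should show the damage, but including that control won't rescue the current DKK1 arm. If clean DKK1 still reduces migration in healthy cells and lowers a target such as AXIN2, you would have evidence that endogenous canonical Wnt signalling supports their motility.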